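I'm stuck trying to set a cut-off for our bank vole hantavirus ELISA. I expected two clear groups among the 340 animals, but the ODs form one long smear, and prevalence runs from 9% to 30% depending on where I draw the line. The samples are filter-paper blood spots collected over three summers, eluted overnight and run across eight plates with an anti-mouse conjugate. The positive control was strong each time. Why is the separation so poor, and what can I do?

My best bet is that variable elution and background, plus differences between plates, are blurring two real groups. Anti-mouse conjugate may also bind vole IgG weakly, and a strong control can hide all this, especially if it is saturated or from a mouse. Some intermediates will be real, from maternal antibody or early infection.

First plot the ODs by plate, summer and body mass. Plate shifts call for normalisation, lower values in older spots suggest storage damage, and weak positives among the lightest voles suggest maternal antibody, so analyse those separately.

Then take about 24 samples spanning the range and elute equal punches from fully soaked spots in a fixed volume. Run them on one plate against both antigen and control antigen, and subtract the background. Using known positive and negative vole samples, titrate the eluate and conjugate, and compare protein A/G. If separation improves, rerun everything with years mixed across plates, expressing results relative to a moderately positive vole pool.

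Set the cut-off against immunofluorescence or immunoblot on about 60 samples, including both ends but favouring the middle. If overlap persists, keep an equivocal zone and estimate prevalence, with its uncertainty, from a mixture model of the log ODs.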